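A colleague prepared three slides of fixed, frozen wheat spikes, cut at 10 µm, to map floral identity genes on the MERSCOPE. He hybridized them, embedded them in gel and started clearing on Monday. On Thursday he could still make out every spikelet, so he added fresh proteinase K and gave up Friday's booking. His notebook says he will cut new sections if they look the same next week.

He should move the slides into enzyme-free buffer and assess their fluorescence now. Wheat can yield good data without turning transparent, probably because its walls remain. If autofluorescence is high, he should bleach for 3 hours, then stain with DAPI and PolyT and load if nuclei show clearly against dim background. Next time, he should compare matched DAPI-channel images before and after a 3–8 hour bleach ahead of hybridization. One day of digestion at 47 °C, one to four enzyme-free days at 37 °C, and the run-day check complete the schedule.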